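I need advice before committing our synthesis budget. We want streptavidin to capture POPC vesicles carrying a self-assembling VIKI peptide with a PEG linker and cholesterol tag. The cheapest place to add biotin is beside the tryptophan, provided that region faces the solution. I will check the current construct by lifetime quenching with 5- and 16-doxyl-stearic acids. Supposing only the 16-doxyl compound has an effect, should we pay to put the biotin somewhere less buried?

That result would be no reason to move it. In POPC, lipid-tagged peptides of this family show 16-doxyl quenching without 5-doxyl quenching even though water still has at least partial access to the tryptophan. You would be paying to avoid a burial you had not demonstrated.

Assign no depth, and base the choice on these measurements:

1. Titrate acrylamide into 5 μM peptide, alone and with 0.5 mM POPC, including an untagged comparison. Using 290 nm excitation, obtain Ksv from I0/I = 1 + Ksv[acrylamide].
2. Find how 2 mM POPC moves the emission center of mass of 10 μM peptide in 2 μM dodecyl maltoside.
3. Establish binding, because both readouts include free peptide. Titrating peptide into di-8-ANEPPS-labeled vesicles should lower the 455/525 nm excitation ratio, read at 670 nm, relative to solvent and free cholesterol.

Expect binding, a largely preserved Ksv and a red shift, indicating at least partial exposure. On that outcome, keep the cheaper site and order a small batch for your streptavidin capture trial.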